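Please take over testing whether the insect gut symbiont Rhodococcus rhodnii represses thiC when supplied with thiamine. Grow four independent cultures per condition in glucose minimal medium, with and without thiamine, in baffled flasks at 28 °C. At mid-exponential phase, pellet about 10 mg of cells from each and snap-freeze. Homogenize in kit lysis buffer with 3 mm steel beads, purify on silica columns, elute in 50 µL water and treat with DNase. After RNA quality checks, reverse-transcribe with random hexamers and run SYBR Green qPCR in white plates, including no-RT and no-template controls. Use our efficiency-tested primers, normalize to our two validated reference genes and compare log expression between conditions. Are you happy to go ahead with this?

Let's imagine we finish with clean no-RT and no-template wells but an expression ratio we can't trust. Thiamine carried over in the inoculum could repress both groups, although dilution and growth to mid-exponential phase should largely exhaust it. Genomic DNA and unequal amplification are also unlikely culprits, given the DNase step, tested primers and validated references.

We should also consider how thiC is regulated. It commonly sits behind a thiamine pyrophosphate riboswitch, which can block translation without greatly lowering transcript abundance. That limits what an unchanged signal would mean, but a fall in mRNA would still be informative, so the assay remains worthwhile.

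Further back, everything depends on opening the cells. Rhodococcus has a tough wall of peptidoglycan, arabinogalactan and mycolic acids, which ordinary kit lysis buffer does little to breach. The beads must therefore do the work. Steel beads of 3 mm are good at tearing up tissue, but they offer very few effective contacts for bacteria roughly a micrometre across. Snap-freezing won't make up the difference. We could disperse the pellet beautifully and then discard most of the RNA inside intact cells.

Would our quality checks save us? They might reveal a poor yield, but only after we had spent the samples. If enough RNA did emerge, it could come disproportionately from damaged or fragile cells, which normalization cannot correct. Abundant reference transcripts might amplify acceptably while thiC sat near the detection limit in both conditions, obscuring repression.

I'm fairly confident that poor lysis is the main risk, so we should make one change before going ahead. We should replace the steel beads with roughly 0.1 mm zirconia/silica beads, beating vigorously in the lysis buffer in short bursts with cooling between them, and confirm on a spare pellet that this releases ample intact RNA. The rest can proceed as written.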